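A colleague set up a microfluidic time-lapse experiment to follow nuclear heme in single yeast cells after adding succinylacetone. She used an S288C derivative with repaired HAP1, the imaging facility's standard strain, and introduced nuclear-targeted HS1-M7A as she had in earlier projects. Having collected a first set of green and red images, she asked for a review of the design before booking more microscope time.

Use nuclear-targeted HS1 for this depletion, subject to a quick baseline check. M7A's customary 20-50% occupancy depends on the defective HAP1 allele that this strain no longer carries. Repair lowers free heme, including in the nucleus, without making cells deficient, so M7A may start empty and give flat traces despite real losses. HS1 is roughly 70% loaded in Hap1-functional cytosol, but its nuclear advantage is an inference. Image both sensors in untreated cells, calibrate against heme-depleted cells and permeabilized, hemin-saturated cells, and keep the one whose room to fall most clearly exceeds replicate noise.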